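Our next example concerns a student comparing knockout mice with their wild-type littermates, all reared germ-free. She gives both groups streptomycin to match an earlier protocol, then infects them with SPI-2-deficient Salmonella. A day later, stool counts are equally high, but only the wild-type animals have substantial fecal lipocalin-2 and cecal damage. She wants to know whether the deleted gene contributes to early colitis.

Ordinarily we would credit the gene, and that reading can fail when mice have a resident microbiota. The community surviving streptomycin can leave a SPI-2 mutant abundant yet barely inflammatory at one day. In such animals, provided the strain is resistant, we would gavage 20 mg ampicillin 24 hours before infection instead. But remember how her mice were reared. They have no community for either drug to reshape, so switching offers nothing. She can keep her protocol, compare the littermates as planned, and take a reproducible difference as evidence that the gene contributes.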